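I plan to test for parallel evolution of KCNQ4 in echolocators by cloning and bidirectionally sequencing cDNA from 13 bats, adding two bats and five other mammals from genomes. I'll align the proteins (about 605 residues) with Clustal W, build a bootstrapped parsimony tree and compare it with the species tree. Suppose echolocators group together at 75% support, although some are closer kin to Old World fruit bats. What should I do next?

Consider first what the transcript goes through. Once tissue is collected, RNases start cutting it, and the surviving molecules are copied, amplified and cloned. Delay costs yield but doesn't rewrite the sequence. A clone can carry a polymerase error or an alternative splice form, but random errors would hardly recur at matching sites in different echolocators, and exon differences would show as blocks in the alignment. With homologous exons aligned, you should be reading the protein the bat encodes.

Over evolutionary time, fast-changing lineages could also acquire matching residues by chance, which parsimony would mistake for kinship. That requires enough repeated change to outweigh the true signal. KCNQ4, however, must keep folding, assembling and conducting potassium, and is strongly conserved among mammals. With bats probably differing by roughly a few percent, branches are short and chance matches should be scarce. They would also have to fall specifically between the echolocating lineages, so long-branch attraction is an unlikely explanation.

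I would treat the grouping as a credible sign of parallel evolution, with moderate support that may rest on a few residues, and go on to identify them. Reconstruct ancestral sequences on the accepted species tree, find identical substitutions on the separate echolocator branches, and test whether they exceed the number expected under a substitution model. Also build a likelihood protein tree and a tree from synonymous sites. I expect the synonymous tree to recover the species relationships, and the protein grouping to vanish when the parallel sites are removed. Then map those residues onto the channel and test them by mutagenesis and patch clamp.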